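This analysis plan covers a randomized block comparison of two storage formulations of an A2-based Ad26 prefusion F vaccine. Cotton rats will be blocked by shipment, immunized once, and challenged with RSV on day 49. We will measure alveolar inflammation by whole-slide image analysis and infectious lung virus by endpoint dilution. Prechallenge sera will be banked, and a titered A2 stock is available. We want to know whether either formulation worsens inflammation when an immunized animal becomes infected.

The primary comparison will use seropositive animals with infectious lung virus. A2 challenge would leave that set almost empty, however the lungs are measured, since seroconversion nearly guarantees matched protection. Tenfold more A2 would add few such animals and would tend to raise background inflammation. We will therefore pair RSV B Wash 18537 at 10⁵ pfu with barely seroconverting vaccine doses, 2×10⁵ to 6×10⁵ particles, because higher doses cross-protect. This range rests on limited evidence, so we will pilot each formulation, aiming for about three quarters seroconversion and confirming breakthrough.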